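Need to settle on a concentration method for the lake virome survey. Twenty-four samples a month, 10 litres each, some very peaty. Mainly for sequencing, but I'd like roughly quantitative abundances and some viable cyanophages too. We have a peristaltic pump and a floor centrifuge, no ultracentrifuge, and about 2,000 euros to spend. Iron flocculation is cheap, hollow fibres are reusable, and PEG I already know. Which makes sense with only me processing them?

I'd use iron flocculation, since one person can run several carboys at once. Prefilter to 0.22 µm, add ferric chloride to 1 mg iron per litre, leave an hour, collect on 0.8 µm polycarbonate, and resuspend in fresh ascorbate/EDTA/magnesium buffer at pH 6. Spend the money on a 142 mm holder and filters.

Trial your peatiest water with a phage spike first. Humics bind iron and inhibit enzymes, so you may need 5 to 10 mg per litre, near neutral pH and an inhibitor removal cleanup.

Count abundances in unconcentrated, glutaraldehyde-fixed, flash-frozen aliquots, because recovery varies. Keep refrigerated 0.45 µm filtrate for cyanophages, since iron with ascorbate can inactivate them.

Hollow fibre is the fallback for poor flocculation or rare cyanophages. PEG is best kept for reducing small volumes further.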